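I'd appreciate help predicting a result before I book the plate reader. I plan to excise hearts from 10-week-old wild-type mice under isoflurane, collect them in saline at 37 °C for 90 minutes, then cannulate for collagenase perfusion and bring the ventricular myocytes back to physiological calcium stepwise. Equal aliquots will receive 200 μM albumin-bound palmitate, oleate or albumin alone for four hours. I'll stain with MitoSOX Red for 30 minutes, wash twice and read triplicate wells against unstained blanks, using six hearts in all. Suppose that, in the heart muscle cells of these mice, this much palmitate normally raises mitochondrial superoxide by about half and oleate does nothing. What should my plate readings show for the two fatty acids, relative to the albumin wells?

Let's work back from the light. MitoSOX reports mitochondrial superoxide when living cells concentrate it in polarised mitochondria and oxidise it there. Dead cells can also fluoresce, because oxidised dye binds their exposed DNA, and unstained blanks won't subtract that. So we need to know what is alive in these wells.

Could isolation stress itself create a palmitate response? With a prompt isolation, that would be a minor worry, since all aliquots share the stress and the albumin and oleate wells account for it. But here we first leave each heart unperfused in saline at 37 °C for 90 minutes. A mouse ventricle is far too thick to be oxygenated from its surface. Its oxygen runs out almost immediately, ATP falls over minutes, and irreversible injury develops within roughly 20 to 40 minutes. By 90 minutes we expect contracture and extensive death, with constricted or clotted vessels that deliver collagenase poorly. Reoxygenation and calcium restoration should then kill most survivors, however gradually we add the calcium.

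We would therefore be plating mostly rounded cells and debris, with very few calcium-tolerant rods left after another four hours. These would give some red signal whichever fatty acid we added, and washing would remove variable amounts of them. That looks just like palmitate having no effect.

Our likeliest result is that palmitate and oleate both read about the same as albumin, with considerable scatter, if we recover enough cells to read at all. We should not expect the true 1.5-fold rise to appear. Before booking the reader, we should change the collection step: place each heart in ice-cold buffer, cannulate within about five minutes, and confirm roughly 70% quiescent rods after calcium restoration. Then we can expect palmitate to approach 1.5 times albumin, with oleate near 1.0.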